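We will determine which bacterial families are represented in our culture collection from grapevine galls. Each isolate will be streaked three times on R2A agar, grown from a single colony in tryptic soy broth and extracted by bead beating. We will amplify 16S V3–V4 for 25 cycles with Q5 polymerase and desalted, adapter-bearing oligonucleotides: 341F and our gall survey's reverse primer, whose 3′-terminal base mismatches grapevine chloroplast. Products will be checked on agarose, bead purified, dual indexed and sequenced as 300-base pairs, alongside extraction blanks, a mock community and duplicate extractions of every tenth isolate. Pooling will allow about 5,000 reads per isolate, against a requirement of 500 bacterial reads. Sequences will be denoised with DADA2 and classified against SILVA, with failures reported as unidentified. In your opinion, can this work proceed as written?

The pairing of primer and polymerase deserves the first look. The reverse primer discriminates against chloroplast through its last base, but Q5 proofreads. With ordinary desalted oligonucleotides lacking protective linkages, it can remove that mismatched base and extend anyway, although labs report mixed results on how much discrimination is lost. In gall tissue, we could lose many reads to plastid DNA.

Here, though, our templates are bacteria streaked three times and grown from single colonies. Essentially no grapevine DNA should remain, so there is nothing for the mismatch to exclude. Proofreading may even help by rescuing bacteria that mismatch at the same position. We also have a roughly tenfold margin between planned and required reads, so protected primers would buy us nothing useful.

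Could the change of medium lose families? Some isolates maintained on R2A grow poorly in rich tryptic soy broth. However, poor growth is visible, PCR needs little template, and failures will be reported as unidentified. Reagent contaminants could dominate a nearly empty extraction, but the blanks let us recognise them. Bead beating should handle the tougher Gram-positive cells.

Then we have read length and resolution. The amplicon is roughly 460 bases, so paired 300-base reads leave enough overlap after moderate trimming. V3–V4 often cannot separate species, but it generally resolves families, which is all we are asking. Differing 16S copies within one genome may yield several variants, yet these should fall within the same family. A culture containing two families would usually show up as such, while dual indexing, the mock community and duplicate extractions help us judge stray reads. Amplification bias matters little because we are identifying isolates separately rather than estimating their abundance.

I am confident that the risk of a misleading family list is low. The possible loss of chloroplast discrimination has no practical consequence for purified cultures, so we can proceed as written.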